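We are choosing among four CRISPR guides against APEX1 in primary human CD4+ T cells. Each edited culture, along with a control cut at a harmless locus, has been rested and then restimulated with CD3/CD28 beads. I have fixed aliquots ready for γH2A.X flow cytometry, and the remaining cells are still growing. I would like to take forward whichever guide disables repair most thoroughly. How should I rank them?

A ranking that puts the brightest culture first could discard your best guide. Normal T cells are already strongly γH2A.X-positive when they proliferate, and in mice, deleting Apex1 dims them even as abasic sites and apoptosis increase. The stain follows signaling at breaks and stressed forks. An uncut abasic site leaves the backbone intact, and poorly dividing cultures have fewer forks.

Your working prediction should therefore be control above knockout. Human cultures are an extrapolation, and findings vary among laboratories, so test that prediction as follows.

1. Confirm loss of APEX1 protein for each guide.
2. Stain resting and restimulated controls to see how much signal activation alone produces.
3. Divide each edited culture's γH2A.X intensity by that of the same donor's restimulated control. Repeat within matched DNA-content gates to assess the effect of cycling.
4. Extract DNA from unfixed cells and quantify abasic sites with an aldehyde-reactive probe.
5. Measure expansion and cleaved caspase-3.

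Choose the guide on protein loss and abasic-site burden. A dim, slowly growing culture with abundant lesions fits a successful knockout.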